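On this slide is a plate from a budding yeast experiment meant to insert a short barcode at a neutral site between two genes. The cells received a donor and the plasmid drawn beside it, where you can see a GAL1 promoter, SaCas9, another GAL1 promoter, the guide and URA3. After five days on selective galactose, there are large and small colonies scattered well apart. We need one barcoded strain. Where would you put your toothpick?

If you went straight for the largest colonies, you could find no barcodes and declare the experiment a failure, with correct clones still sitting on the plate. You assumed that good growth means a cell escaped cutting by being edited. This plasmid offers another escape, which is recombination between its two GAL1 promoters. We think that discards some editing machinery and preserves URA3. Those cells race ahead while their neighbors pay for making nuclease and mending DNA.

So put your toothpick in the small colonies, however neutral the barcode. Record their size, restreak about ten, amplify from outside the homology arms, and sequence the clean positives. That also estimates your success rate, p. To be 95% sure of a hit next time, screen ln(0.05)/ln(1 − p), rounded up, or eleven if a quarter are edited. Afterward, remove the plasmid and make sure normal growth returns.

The evidence covers only a few related vectors, so test some large colonies with any new one. And always read the map first, because with a single GAL1 promoter, size has not been shown to predict editing.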